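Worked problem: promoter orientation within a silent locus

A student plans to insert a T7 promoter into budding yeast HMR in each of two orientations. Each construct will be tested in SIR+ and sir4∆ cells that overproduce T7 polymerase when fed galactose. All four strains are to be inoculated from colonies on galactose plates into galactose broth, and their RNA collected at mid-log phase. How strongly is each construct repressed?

The solution begins with a change of medium. Cells that have always had galactose repress T7 transcription at HMR only about 2.5-fold, although repression two hours after induction is about 200-fold. This unexplained difference could make both constructs seem poorly silenced.

The student should use galactose-free plates, then selective medium containing 2% raffinose. At an OD600 of about 0.7, an uninduced sample is withdrawn and prewarmed 20% galactose is added to a final 2%. Further galactose medium keeps the density level during an early time course. The two-hour samples are compared, once strong sir4∆ transcription has been confirmed.

The transcripts yield no detectable functional protein, so total RNA is assayed by random-primed RT-qPCR. For each orientation:

Fold repression = (reporter/ACT1 in sir4∆) ÷ (reporter/ACT1 in SIR+).

A SIR+ value below detection gives a lower bound. Controls without polymerase reveal background RNA, and an immunoblot checks that induction is equal.

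Continuous growth would be acceptable only if it reproduced the early ratios in the same strains at equal density. The student should therefore report both orientations at two hours after induction.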